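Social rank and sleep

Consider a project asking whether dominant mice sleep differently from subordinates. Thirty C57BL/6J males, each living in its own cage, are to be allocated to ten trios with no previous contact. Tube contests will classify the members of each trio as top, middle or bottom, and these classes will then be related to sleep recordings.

The classes must be shown to persist, because chance victories also produce an order. When such males meet only in the tube, winners often reverse over a week of testing. Ranks are steadier following home-cage resident-intruder encounters. This contrast rests on limited evidence and differs among laboratories, so confirm it locally.

Draw each trio from different litters, matched within two weeks of age and about two grams, and house the males singly from about five days beforehand. Stage one encounter in each partner's cage for every pair, lasting 30 minutes to 1 hour under dim red light. Monitor weight, which falls during the protocol.

Next, run two tube round robins a day for at least seven days, reversing the animals' order in the second, and calculate Elo ratings. Across all trios, compare rank persistence and pairwise winner consistency with simulated coin tosses.

A trio enters the sleep analysis once its order has held for at least four round robins. Leave any other trio unclassified, try another round of encounters, and test it again.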